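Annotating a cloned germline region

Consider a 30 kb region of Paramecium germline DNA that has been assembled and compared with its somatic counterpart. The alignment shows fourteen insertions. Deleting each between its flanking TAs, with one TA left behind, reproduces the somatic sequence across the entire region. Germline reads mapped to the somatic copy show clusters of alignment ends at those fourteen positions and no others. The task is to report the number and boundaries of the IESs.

Precise excision leaves one TA for each element removed. Two almost touching IESs therefore leave two TAs and a short spacer, although an aligner may display only one gap. A single deletion generally cannot reproduce that junction, so such pairs turn up among rejected insertions or sites supported only by reads, where they should be tested as two deletions.

This region has neither kind of leftover. Single deletions account for every somatic base and every cluster of read ends. The standard annotation stands: report fourteen IESs, giving the coordinates of each and a length that includes one TA.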